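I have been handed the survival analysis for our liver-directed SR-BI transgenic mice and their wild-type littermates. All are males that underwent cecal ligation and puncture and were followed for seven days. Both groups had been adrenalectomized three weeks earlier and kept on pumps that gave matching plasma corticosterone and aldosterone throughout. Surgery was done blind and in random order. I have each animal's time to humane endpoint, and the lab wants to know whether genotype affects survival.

With intact mice, I would hesitate. Excess liver SR-BI can drain adrenal lipid and blunt the corticosterone response to sepsis, so each genotype would need steroid and vehicle arms before I blamed immunity. These animals have no adrenals, however, and their hormone levels are matched. Unequal adrenal reserve cannot separate the groups, so extra arms are unnecessary. I will plot Kaplan-Meier curves, censor survivors at day seven, run the usual log-rank test, and report the hazard ratio with its confidence interval as the genotype effect under these conditions.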